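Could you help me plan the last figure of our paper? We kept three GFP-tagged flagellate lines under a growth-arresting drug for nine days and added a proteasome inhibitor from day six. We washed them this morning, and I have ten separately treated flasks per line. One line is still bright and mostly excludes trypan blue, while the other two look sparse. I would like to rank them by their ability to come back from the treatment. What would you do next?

Most people would rank them by today's counts, but that could reverse the true order. Arrested cells can stay bright and exclude dye without ever dividing again, while a few competent cells can refill a sparse flask.

Keep all thirty flasks in drug-free medium and check weekly for multiplication until a fixed deadline. Confirm positives by passage. Plot each line's fraction regrown with a binomial interval, and rank on that where the uncertainty allows. Keep the negatives longer, and apply the ranking only to this dosing schedule.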